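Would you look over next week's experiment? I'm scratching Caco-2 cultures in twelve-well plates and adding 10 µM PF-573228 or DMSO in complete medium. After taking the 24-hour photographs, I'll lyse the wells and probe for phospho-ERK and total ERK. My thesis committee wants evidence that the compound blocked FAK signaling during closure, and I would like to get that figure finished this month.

The usual approach treats reduced endpoint phospho-ERK as proof of FAK blockade, but that could make a working drug look useless. In Caco-2 cells, phospho-ERK can exceed control by one hour and still be high the next day, although FAK phosphorylation and closure both drop.

Make FAK-pY397 your evidence of blockade. Add a one-hour harvest with its own DMSO wells, and probe both kinases at both times. Express each phospho/total ratio relative to its matched control, testing for change in either direction. Some systems show lower or unchanged ERK phosphorylation, so see which way yours goes.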